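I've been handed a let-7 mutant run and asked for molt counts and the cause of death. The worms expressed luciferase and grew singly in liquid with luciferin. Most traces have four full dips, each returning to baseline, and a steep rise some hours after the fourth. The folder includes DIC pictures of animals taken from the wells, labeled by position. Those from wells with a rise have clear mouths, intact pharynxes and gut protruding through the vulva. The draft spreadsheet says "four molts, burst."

Matching each rise to the picture of the animal that produced it is what settles this, and the matches show bursting. I would worry about failed shedding of the pharyngeal cuticle if a rise had replaced a dip and the worm had old cuticle hanging from its mouth plug. That can happen only in liquid for some strains, so pictures of plate stocks would have left the question open. These are the assay animals themselves, with clean heads and ruptured vulvas, and their fourth dips were finished before the light went up. I can score the run in the ordinary way.

First, I'll go through the wells and number the dips in the order they occur in each trace, without borrowing time windows from wild type.

Second, I'll enter four completed molts for each animal with four full dips. There is no sign of an additional failed attempt, so the rise adds nothing to the count.

Third, I'll record vulval bursting for the wells with a rise, noting its onset and the matching image file. The remaining wells get their own dip counts and the time at which recording ended.

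Fourth, I'll mark the count as a minimum for every burst animal. A worm that ruptures after its fourth molt can't show me whether it would have begun a fifth, and let-7 mutants can keep molting. If the group wants that answered, the follow-up is cdk-1 RNAi to prevent vulva formation, with an empty-vector control in parallel. Today's summary doesn't have to wait for it.

Last, I'll add the medium and temperature to the legend and send the sheet back. The draft reading stands, and my summary line will say that these animals completed four molts before bursting through the vulva.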